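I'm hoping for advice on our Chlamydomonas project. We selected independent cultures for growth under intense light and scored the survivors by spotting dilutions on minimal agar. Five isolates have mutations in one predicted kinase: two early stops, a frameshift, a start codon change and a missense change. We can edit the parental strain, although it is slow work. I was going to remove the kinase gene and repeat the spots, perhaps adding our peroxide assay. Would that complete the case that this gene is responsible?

Put your editing effort into recreating the observed mutations in the parent, starting with an early stop and the missense change. Make the exact substitutions at the native locus, leave the remaining gene intact, and give the parental control any marker you introduce. Add the deletion only as a comparator.

Those disruptive annotations do not establish that kinase function is gone. If tolerance depends on something the mutant gene still does, a deletion could grow worse than the parent in bright light, and you would abandon the right candidate. The evidence for such reversals is narrow and comes from yeast, so your alga needs a direct test.

Spot tenfold dilutions of parent, edited strains and original isolates together, using the selection's medium and light intensity, with duplicate plates in ordinary light. Peroxide cannot settle this, since a deletion can share a related resistance while failing under the selecting condition.

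An edit that matches its isolate is sufficient, whatever the deletion does. Check independently by backcrossing and seeing whether tolerance follows the allele through tetrads.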